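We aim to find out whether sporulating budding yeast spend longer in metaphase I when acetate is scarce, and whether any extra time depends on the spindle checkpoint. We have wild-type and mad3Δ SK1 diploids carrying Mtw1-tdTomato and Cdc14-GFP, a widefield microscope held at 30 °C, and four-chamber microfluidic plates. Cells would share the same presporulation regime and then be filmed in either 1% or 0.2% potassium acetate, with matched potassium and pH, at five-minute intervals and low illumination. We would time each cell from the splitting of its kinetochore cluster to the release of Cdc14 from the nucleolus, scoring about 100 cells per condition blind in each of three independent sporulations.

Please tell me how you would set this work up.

Your design suits the question, particularly because timing individual cells separates metaphase I from the delays in meiotic entry and prophase that scarce acetate may cause. A population time course would confuse these. Matching potassium and pH removes the obvious side effects of dilution, and continuous flow should stop the cells from depleting the weaker medium.

The reading I would question hardest is a longer interval that reflects late Cdc14 release after anaphase has already begun. That could look like a checkpoint-independent metaphase delay. However, your films already contain the answer, because the Mtw1 clusters would move far apart while Cdc14 remained nucleolar. Light damage could also prolong metaphase through the checkpoint, especially in poorly fed cells, but I think that risk is small with dim exposures five minutes apart. That spacing is coarse for one cell, yet 100 cells per condition should resolve a mean shift of several minutes, provided the sporulations agree reasonably well.

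Loss of Mad3 may shorten metaphase I even in 1% acetate, so a shorter interval in the starved mutant would not by itself show that the extra time needs the checkpoint. Your four conditions handle this by giving each genotype its own baseline. Fewer cells may reach division in 0.2% acetate, which limits the conclusion to those that do, but does not invalidate their timings.

I would go ahead as you describe, with both strains and both media on one plate for each sporulation. Compare the acetate effect in the wild type with that in mad3Δ, treating the three sporulations as the replicates. A delay that disappears in the mutant supports checkpoint dependence, one of similar size indicates independence, and a smaller one suggests a partial contribution.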